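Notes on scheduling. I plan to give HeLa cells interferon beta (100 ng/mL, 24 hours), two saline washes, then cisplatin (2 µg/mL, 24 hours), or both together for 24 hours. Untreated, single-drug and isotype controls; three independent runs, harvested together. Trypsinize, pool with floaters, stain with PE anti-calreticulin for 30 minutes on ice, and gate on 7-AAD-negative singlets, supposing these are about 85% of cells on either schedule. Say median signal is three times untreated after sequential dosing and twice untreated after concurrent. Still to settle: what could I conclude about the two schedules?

The main thing that could mislead is cell death, since antibody enters leaky cells and stains the abundant calreticulin in the ER. Gating on 7-AAD-negative cells excludes those, and with floaters pooled and about 85% passing on both schedules, the comparison is not between very different surviving fractions. Trypsinization and staining are shared, and the isotype controls will show any treatment-related rise in background.

Both arms get the same doses for 24 hours each, and both are harvested 24 hours after cisplatin starts. Interferon starts a day earlier in the sequential arm, but that head start is part of the schedule being tested. The single-drug controls will show how much each agent contributes alone.

Three times untreated against twice untreated is a 1.5-fold difference in median signal. I will calculate that ratio within each run and report its spread. Provided it is consistent across the three runs, I can conclude that interferon beta followed by cisplatin gives more surface calreticulin on membrane-intact HeLa cells than concurrent dosing, by about 50% in signal at these doses and times.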